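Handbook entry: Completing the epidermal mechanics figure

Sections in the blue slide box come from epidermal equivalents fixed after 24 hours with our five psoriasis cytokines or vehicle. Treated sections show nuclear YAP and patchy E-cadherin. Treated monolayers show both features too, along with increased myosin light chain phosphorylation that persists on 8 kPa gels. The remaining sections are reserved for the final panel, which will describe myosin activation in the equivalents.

1. Leave the caption open, because nuclear YAP and damaged junctions appear whether myosin phosphorylation rises or falls.
2. Anticipate weaker staining despite the gel data, since these cytokines can have the opposite effect once keratinocytes stratify.
3. Label the spare sections for both Ser19 and Thr18/Ser19 phosphorylation, as these forms predominate in different layers.
4. Subtract background, divide treated epidermal intensity by vehicle intensity and look for fragmented cell outlines, so that the tissue supplies its own answer.
5. Confirm the direction in fresh batches, because it has not been widely tested.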